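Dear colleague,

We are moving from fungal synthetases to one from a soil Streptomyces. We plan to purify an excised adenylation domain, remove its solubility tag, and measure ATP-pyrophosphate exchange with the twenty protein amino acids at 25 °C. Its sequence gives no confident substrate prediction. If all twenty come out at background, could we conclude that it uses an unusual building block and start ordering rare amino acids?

Dear colleague,

You would be excluding candidates with a test that requires more than the event you want to detect. Anything that performs the event but misses the further requirement gets excluded too. Immunologists meet this when T cells recognise healthy cells and release their granules, yet produce almost no TNFα, probably because that cytokine takes a stronger stimulus.

Your further requirement is that the adenylate react with pyrophosphate to remake ATP. A functional fungal domain can be blank in exchange even with its true substrate, probably because this back reaction is negligible. For your bacterial enzyme that is only a suspicion, but you might be dismissing an ordinary amino acid already on your shelf.

Before ordering, rescreen all twenty by hydroxylamine trapping, which reports forward activation alone. Start with 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine at pH 8 for 16 hours. After adding acidic ferric chloride, a missed substrate should exceed the no-enzyme and no-amino-acid controls at 540 nm. Verify it by intact mass with the primed thiolation domain attached. Keep substrate and ATP to roughly two equivalents, in case yours is a domain that otherwise loads several residues and shows no single-residue peak.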